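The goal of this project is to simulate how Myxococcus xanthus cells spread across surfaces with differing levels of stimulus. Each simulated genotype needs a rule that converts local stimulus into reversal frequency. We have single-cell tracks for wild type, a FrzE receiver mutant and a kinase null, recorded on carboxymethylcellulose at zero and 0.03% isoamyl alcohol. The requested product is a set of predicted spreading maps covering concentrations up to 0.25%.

The maps depend chiefly on the shape of the mutant's response beyond the measured range. Extending it to the wild-type plateau would make simulated cells shuttle rapidly where real cells are likely to make long runs. Receiver mutants lack a brake, and although they reverse often under weak stimulation, they nearly stop under strong stimulation. We will therefore establish the response before simulating.

1. We will measure every genotype from zero to 0.25%, confirming that wild type reaches its plateau, expected near 0.15%. Doses will be closely spaced around half the plateau concentration. The point where the mutant falls below wild type will come from our own data, since it may move with conditions.

2. Cells carrying fluorescent FrzS will be imaged about every 15 seconds for at least 10 minutes each. Frequency will equal direction changes accompanied by a pole switch, divided by tracked time. This excludes stick-slip movements, which would artificially shorten the simulated runs. The null will define the floor.

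3. The mutant's rule will interpolate between measured rates and be free to decline. We will impose no shared plateau.

4. If switching collapses, we will test its cause before representing it as low kinase activity. We will remove the amplifier FrzZ and titrate the double mutant beside the frzZ single mutant. Restored high-dose reversals will support excess signal, while insufficient signal predicts no recovery.

5. To exclude toxicity, we will compare hyperactive FrzCD alone and combined with the receiver mutation, without alcohol. Far fewer reversals in the combination will tie the collapse to pathway activation.

6. We will then generate maps on both sides of the crossover, carrying through the uncertainty in its position.

The falling curve will remain an empirical rule, because over-signaling is inferred from genetics and its mechanism is unknown. Applying the model to another surface will require a fresh titration.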